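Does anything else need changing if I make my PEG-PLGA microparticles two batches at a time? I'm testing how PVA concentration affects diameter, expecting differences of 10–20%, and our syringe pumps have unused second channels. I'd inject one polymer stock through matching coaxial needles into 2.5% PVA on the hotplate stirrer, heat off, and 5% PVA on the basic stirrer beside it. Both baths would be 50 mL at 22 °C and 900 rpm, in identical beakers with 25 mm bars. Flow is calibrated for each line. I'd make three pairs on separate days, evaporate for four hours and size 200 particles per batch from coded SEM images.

Sharing one polymer stock and making both batches together removes some day-to-day variation from each comparison, which I like. The second pump channel could deliver a different flow, but each line is calibrated and the needles match. Bath volume, beakers and bars match too, and coded images protect the sizing from expectation.

What remains unmatched is the stirrer. Every 2.5% batch would sit on the hotplate and every 5% batch on the basic unit, so any instrument effect would be counted as a PVA effect. Setting both to 900 rpm does not guarantee equal mixing, because actual speed, magnet strength and the distance from magnet to bar can differ. Where stirring controls droplet breakup, diameter varies roughly inversely with speed, so a 10% speed discrepancy could produce a shift comparable to the one being sought. The coaxial needles may set much of the initial size, which would reduce that risk, but mixing can still influence coalescence and solvent removal. The plates may also warm differently from their motors over four hours, even with the heat off.

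I don't know that these two stirrers differ enough to matter. The difficulty is that this layout could never reveal it. Three days would repeat the same bias, and 200 particles per batch would merely measure it more precisely. The higher viscosity of 5% PVA does not bother me in itself, since that is part of how concentration affects diameter.

A tachometer reading would address speed alone. Swapping the concentrations between stations balances all their consistent differences at once and costs almost nothing, although it works best with an even number of pairs.

So I would go ahead two at a time, making four pairs, with 2.5% PVA on the hotplate on two randomly chosen days and on the basic stirrer on the other two. Leave each pump line and needle with its stirrer so that only the baths change places, and estimate the PVA effect from the four within-day differences.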